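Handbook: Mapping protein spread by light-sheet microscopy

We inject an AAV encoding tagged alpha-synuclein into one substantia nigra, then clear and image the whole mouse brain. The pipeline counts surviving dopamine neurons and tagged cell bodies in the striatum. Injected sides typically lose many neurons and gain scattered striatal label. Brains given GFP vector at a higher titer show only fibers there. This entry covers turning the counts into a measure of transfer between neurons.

1. Check the projection first. Calculate survival as 100 × injected-side count / opposite-side count, and stain dopamine terminals specifically. If they are dying, a leading explanation for the label is that they released vector, and striatal cells now make the protein themselves.

2. Give the GFP-only brains no weight as evidence of transfer. Whatever the titer, they test only intact axons.

3. Co-inject GFP vector with the damaging dose, because the reporter must face the same degeneration. Compare with GFP alone at equal total particles, and with damaging and harmless synuclein doses alone. Match capsid, promoter and survival time.

4. Score striatal cell bodies. GFP appearing only with degeneration means spread is nonspecific. Synuclein appearing alone, despite degeneration and sensitive GFP detection, supports transfer.

5. Probe uncleared sections for transgene RNA and isolated striatal cells for vector genomes. Evidence for vector release is indirect, and cells might instead absorb leaked GFP. Avoid homogenates, which include incoming axons.

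6. Until then, report "positive cells after degeneration, route undetermined," since transduction could account for every one.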